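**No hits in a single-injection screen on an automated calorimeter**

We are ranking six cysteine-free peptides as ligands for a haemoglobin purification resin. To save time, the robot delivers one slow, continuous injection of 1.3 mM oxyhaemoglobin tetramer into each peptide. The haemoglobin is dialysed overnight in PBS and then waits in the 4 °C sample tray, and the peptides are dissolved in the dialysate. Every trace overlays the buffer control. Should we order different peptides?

Dialyse a new batch of haemoglobin against PBS with freshly added 1 mM β-mercaptoethanol, then rerun promptly, using that dialysate for fresh peptide solutions and the control. Chilling alone may not preserve millimolar oxyhaemoglobin overnight, probably because its autoxidation products damage binding residues. That would flatten continuous and stepwise titrations alike, so you could be discarding good ligands.

You could instead inject 600–800 μM peptide into 20–40 μM haemoglobin straight after gel filtration, skipping the queue. The effect is not established across binding partners, so include a known binder with both haemoglobin batches.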